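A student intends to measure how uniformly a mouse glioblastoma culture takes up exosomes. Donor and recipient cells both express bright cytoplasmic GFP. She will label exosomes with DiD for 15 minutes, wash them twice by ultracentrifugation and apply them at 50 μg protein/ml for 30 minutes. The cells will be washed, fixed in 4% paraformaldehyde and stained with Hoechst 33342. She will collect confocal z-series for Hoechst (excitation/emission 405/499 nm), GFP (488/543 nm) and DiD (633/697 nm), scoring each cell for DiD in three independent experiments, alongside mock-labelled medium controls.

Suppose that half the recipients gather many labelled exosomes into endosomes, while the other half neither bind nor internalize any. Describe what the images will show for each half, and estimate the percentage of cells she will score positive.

The three channels report different things. Hoechst marks nuclei, GFP outlines each recipient's cytoplasm, and DiD marks the labelled exosome membranes. Any GFP delivered by the exosomes will be negligible against the recipients' own bright fluorescence, so scoring rests on DiD.

With such bright GFP, it is natural to ask whether bleed-through could make empty cells look positive. For that to happen, GFP would have to give appreciable signal under the DiD settings. It absorbs essentially no 633 nm light, and its emission peaks near 510 nm and is negligible by 697 nm. Any leakage would also follow the diffuse cytoplasmic pattern, instead of forming discrete spots, and would appear equally in the mock controls, whose cells are just as green. Bleed-through will therefore not affect the score.

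In the half that takes up exosomes, she will see a Hoechst-stained nucleus, diffuse GFP and many far-red puncta. Thirty minutes is enough for endocytosis, and paraformaldehyde fixation without detergent preserves DiD. The z-series will place the puncta within the cell volume and outside the nucleus, with many representing endosomes that hold several exosomes. Spots may appear to carry both colours in merged images simply because green cytoplasm surrounds them.

In the other half, nuclei and GFP will look the same, but the DiD channel will show only background. These cells do not bind exosomes, so washing leaves neither a surface rim nor internal puncta. They will resemble the mock controls.

The two populations should be easy to distinguish, and she will score about 50% of cells as DiD-positive, with ordinary sampling variation among the three experiments.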